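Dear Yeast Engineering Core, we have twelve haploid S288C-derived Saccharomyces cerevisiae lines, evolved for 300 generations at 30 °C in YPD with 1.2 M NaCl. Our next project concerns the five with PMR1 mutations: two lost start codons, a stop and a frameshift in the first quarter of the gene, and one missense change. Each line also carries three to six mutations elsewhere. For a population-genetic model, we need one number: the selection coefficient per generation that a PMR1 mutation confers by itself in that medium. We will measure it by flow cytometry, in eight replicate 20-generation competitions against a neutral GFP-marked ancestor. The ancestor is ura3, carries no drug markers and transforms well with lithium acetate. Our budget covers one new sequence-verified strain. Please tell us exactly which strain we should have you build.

Two lost starts, an early stop and an early frameshift point strongly to loss of function, so our first thought is to replace PMR1 with a marker. But the cytometer only counts green and nongreen cells. The change in their ratio reflects every fitness difference between the strains, and we would credit all of it to PMR1. That rules out an evolved line, with its three to six other mutations, and it makes us look at what a deletion brings along.

A URA3 marker would restore uracil synthesis in only one competitor, which can affect fitness even in YPD. A drug cassette avoids that but may have its own small cost. Could we use an unmarked deletion? We would still have a problem, because the 3′ end of PMR1 overlaps HUR1 on the opposite strand. Removing the whole coding sequence disrupts both. We don't know that this would change fitness in salt, but no number of replicates could separate the effects. A point mutation near the start leaves that region intact, and since our ancestor transforms well, making one without a marker is routine.

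Which allele should we copy? The missense change might retain some function, so it is the least safe representative. A lost start can be bypassed at a downstream ATG. The stop and frameshift should both remove most of the pump, including essential catalytic machinery. Stop readthrough is usually slight, and any that occurs belongs to an allele that actually evolved. The stop is also a simple substitution to build and verify. As for the reference, its GFP is already neutral, so we needn't spend our one strain on a marker swap.

We should build the unlabelled ancestor carrying exactly the evolved early stop at the native PMR1 locus, made by scarless editing, still ura3, with no marker, extra substitutions or retained editing plasmid. We can be confident that this measures that mutation's own effect, and fairly confident that it represents the other three apparent nulls.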